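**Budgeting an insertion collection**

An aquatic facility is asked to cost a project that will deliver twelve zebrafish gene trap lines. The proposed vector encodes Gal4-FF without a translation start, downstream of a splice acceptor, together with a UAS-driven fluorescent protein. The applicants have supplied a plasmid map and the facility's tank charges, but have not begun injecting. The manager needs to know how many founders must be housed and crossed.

The customary estimate divides the desired lines by a typical yield per founder, but this wrongly assumes that yield carries over between activators. Where Gal4 is translated only as a fusion, Gal4-FF can lower recovery severalfold or worse, probably because most traps remain invisible. No affordable number of founders is then assured of success.

The budget should therefore specify Gal4-VP16, whose toxicity on overexpression has not been apparent in fusion lines. It should also fund a pilot, because support for this choice is limited to one vector backbone. Each candidate is injected at 25 pg, with and without 25 pg of transposase mRNA, and imaged identically at three days. Embryos lacking transposase should be dark. With it, nearly all should contain fluorescent cells, and 20–30% should show bright or widespread expression. A candidate dimmer than Gal4-VP16 goes back for redesign.

If the brightest 20–30% of Gal4-VP16 embryos are raised, a working estimate is

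founders to screen ≈ 7 × lines required.

Twelve lines thus call for about 85 screened founders, a figure to revise after the first crosses.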